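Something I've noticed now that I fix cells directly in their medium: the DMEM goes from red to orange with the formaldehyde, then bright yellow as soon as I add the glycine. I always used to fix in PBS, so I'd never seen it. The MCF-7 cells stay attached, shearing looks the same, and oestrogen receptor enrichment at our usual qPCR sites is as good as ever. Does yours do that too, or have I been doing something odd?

That colour change is normal, and you haven't been doing anything odd. You're seeing the phenol red in DMEM report a drop in pH, which plain PBS had no indicator to show you.

Formaldehyde reacts with amino groups in the medium's amino acids and any serum proteins, releasing protons and nudging the colour to orange. Glycine then supplies far more amino groups, so the same reaction overwhelms the buffer and the medium turns yellow, which happens below about pH 6.8.

With attached cells, unchanged shearing and good oestrogen receptor enrichment, I'd carry on. Keep the timing consistent, typically 10 minutes in 1% formaldehyde and 5 minutes in 125 mM glycine at room temperature, then go straight into two cold PBS washes. Stick to one fixation method within an experiment, because medium and serum consume some of the formaldehyde.

If you use phenol red-free medium for hormone deprivation, the colour change will disappear, but the quench will work just the same.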